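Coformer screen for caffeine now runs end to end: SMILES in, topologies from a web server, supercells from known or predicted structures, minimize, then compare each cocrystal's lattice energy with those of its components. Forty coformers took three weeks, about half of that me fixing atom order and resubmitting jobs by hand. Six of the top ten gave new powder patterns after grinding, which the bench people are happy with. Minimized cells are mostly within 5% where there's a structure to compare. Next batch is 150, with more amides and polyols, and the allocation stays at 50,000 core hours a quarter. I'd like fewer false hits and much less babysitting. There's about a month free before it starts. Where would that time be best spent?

Spend the first two weeks on automation, since the manual work would otherwise grow to nearly six weeks. Use RDKit graph matching to reorder atoms against each topology, with checks on connectivity and net charge. Put the stages under Snakemake, with two retries for cluster failures and a review list for everything else. Cache the topologies, and rerun your forty as a regression test.

Give week three to the false hits. Six in ten is respectable, and some misses may be kinetic, so ask the bench to retry those four by liquid-assisted grinding and a week's slurrying. Check the six new patterns against hydrates and component polymorphs, and grind five low-ranked coformers to see whether the ranking beats chance. Also confirm that each reference is the component's most stable form, since a poor reference flatters the cocrystal.

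In week four, try rescoring the tested ten with periodic PBE-D3. If it separates hits from misses better, use the measured cost to size a shortlist, capped at about 15,000 core hours. Otherwise, keep the present ranking and spend those hours on more packings and conformers.

Before launching, pilot a few amides and polyols with known outcomes. Polyols especially need several hydroxyl orientations and a conformational energy penalty, because minimization won't repair a wrong hydrogen-bond network. Give the pilot's known crystals 10 ns of anisotropic NPT at 300 K too, since a good minimized cell can hide poor server charges. Yours may be fine, but if a crystal loses order, as urea can with LigParGen, compare against tabulated parameters before trusting its score.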